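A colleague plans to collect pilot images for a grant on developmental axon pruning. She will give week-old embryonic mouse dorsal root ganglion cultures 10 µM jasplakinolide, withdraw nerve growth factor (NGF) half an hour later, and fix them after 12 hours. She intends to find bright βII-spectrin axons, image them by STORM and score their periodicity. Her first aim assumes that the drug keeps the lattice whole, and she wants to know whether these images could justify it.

A periodicity score comes from spectrin labels, so it describes only places that stain. In these cultures the drug preserves the roughly 190 nm repeat, but occasional stretches keep their tubulin and lose their spectrin signal. Twelve hours of withdrawal alone weakens the repeat without reducing coverage. Her search for bright axons would pass over the very stretches that contradict her aim.

She should co-stain βIII-tubulin and choose unbundled distal axons in that channel only. In widefield images, she should divide spectrin-positive centerline length by total tubulin centerline length, confirming continuous, focused tubulin across each gap. STORM periodicity should be a separate result for stained segments, with that restriction stated, since averaging in blanks would make absence look like disorder. Both results need matched vehicle controls, with and without NGF.

A reviewer may ask why the gaps form. Their cause is unknown, but she can measure them without explaining them. I recommend showing both measures in the pilot figure and building the aim around a mostly preserved lattice.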